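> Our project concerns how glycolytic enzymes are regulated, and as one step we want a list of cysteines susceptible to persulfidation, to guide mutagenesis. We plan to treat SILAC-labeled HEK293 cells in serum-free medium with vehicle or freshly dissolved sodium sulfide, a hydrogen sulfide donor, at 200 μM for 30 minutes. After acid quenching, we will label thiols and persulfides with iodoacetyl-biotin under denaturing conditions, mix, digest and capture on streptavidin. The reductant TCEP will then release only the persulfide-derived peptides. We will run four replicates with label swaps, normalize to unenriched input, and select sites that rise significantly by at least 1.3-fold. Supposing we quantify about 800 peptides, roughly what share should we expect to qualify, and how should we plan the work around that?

It is tempting to expect most of the 800 to rise, since 200 μM is a large dose and your elution selects for persulfides. But let's ask how the sulfur would get onto a cysteine. Sulfide cannot persulfidate a reduced thiol without an oxidation step. It needs a sulfenic acid or disulfide on the protein, or must first become something like polysulfide. Cytosolic cysteines are mostly reduced, and dissolving the salt fresh minimizes the polysulfide that would otherwise do much of the work.

Could the cells supply that oxidation? Mitochondrial sulfide quinone oxidoreductase does make glutathione persulfide, and some sulfide will oxidize in the medium, so I wouldn't predict zero. However, hydrogen sulfide escapes from culture dishes within minutes, while thioredoxin and glutathione keep removing persulfides. By 30 minutes, much of an early rise may have faded.

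Could the enrichment still make responders the majority? Quantifying a peptide only means that it came off the beads. Basal persulfides will do that, as will nonspecific binders and peptides disulfide-linked to a captured partner, and these may all sit near a ratio of one. A 1.3-fold change is also hard to establish across 800 tests with four replicates. I can drop the worry that normalization would erase a general rise, because you use unenriched input, and the swaps cover label bias.

So I would expect a small share, around 5 percent or 40 peptides, and possibly almost none after correction for multiple testing, though labs have had mixed results on how much sulfide salts raise persulfidation. I am fairly confident of a minority and much less sure of the number. The risk is that you get hardly any glycolytic sites and mistake poor sulfur delivery for lack of susceptibility.

Since susceptibility is your question, I would make a polysulfide such as sodium tetrasulfide the main discovery treatment, because it transfers sulfur directly to reduced thiols. Keep fresh sulfide as the comparison. Choose mutants from the strongest reproducible polysulfide responses, favoring any that also respond to sulfide, and don't budget on sulfide alone supplying your list.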